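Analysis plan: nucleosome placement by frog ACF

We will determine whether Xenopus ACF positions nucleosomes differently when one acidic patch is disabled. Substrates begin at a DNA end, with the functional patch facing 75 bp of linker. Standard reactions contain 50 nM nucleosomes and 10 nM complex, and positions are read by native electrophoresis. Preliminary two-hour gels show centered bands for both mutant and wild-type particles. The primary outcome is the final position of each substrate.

The two-hour gels will not define this outcome. ISWI motors move an octamer toward its functional patch, and under limiting enzyme a particle bound for the far end can remain centered long enough to mimic wild type.

Collection will therefore span 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. Each substrate will also receive 125 nM complex in a companion reaction, with extra points at 15 and 30 seconds. Controls lacking ATP will run for all 90 hours.

Centered, end-positioned and free DNA signals will each be divided by total lane signal. A position will count as final only if it holds across a several-fold span of late times and resembles the companion reaction. Disagreement between doses will first be treated as incomplete remodeling, and stalled reactions will be split and supplemented with ATP or enzyme. Continuing change will be reported as direction only. Histone-DNA cross-linking will distinguish the ends.

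The overnight-to-days expectation is borrowed from qualitative Drosophila evidence. We will shorten collection if a full-length frog pilot justifies it.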